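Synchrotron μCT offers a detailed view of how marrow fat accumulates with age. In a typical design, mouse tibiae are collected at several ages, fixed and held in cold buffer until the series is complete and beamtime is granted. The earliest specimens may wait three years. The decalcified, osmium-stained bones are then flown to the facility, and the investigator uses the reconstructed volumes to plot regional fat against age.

Before plotting anything, establish that each bone still holds its marrow. Stored and flown tibiae can rupture through the proximal shaft, lowering proximal and total fat while distal staining stays normal. If the youngest animals' bones waited longest and ruptured most often, simple thresholding exaggerates the rise with age. Dividing by marrow volume cannot help, because the emptied space is still counted.

With ages concealed, examine the cross-sections at a contrast that reveals the cortex. Score a bone as ruptured when a split wall accompanies missing or escaping marrow. Do this before interpolating contours, which can bridge the opening.

Tabulate ruptures by age, sex and handling. Within each age and sex, compare ruptured with intact bones region by region. Build proximal and total curves from intact bones, retaining undamaged distal regions if their values agree. An age with no intact bones provides only lower bounds for proximal and total fat.

Evidence on the cause is limited, and neither storage nor flight is proven responsible. Scanning locally before departure helps establish when damage occurs.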